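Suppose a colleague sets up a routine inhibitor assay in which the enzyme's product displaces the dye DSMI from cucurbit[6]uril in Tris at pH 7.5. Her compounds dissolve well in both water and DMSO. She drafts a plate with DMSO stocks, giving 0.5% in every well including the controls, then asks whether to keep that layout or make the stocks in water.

Make the stocks in water. DMSO dims this host-dye complex even without enzyme, and 0.5% erases most of the assay window, the gap between readings with and without product. Expect to lose about half the signal near just 0.05%. Her matched controls would correct an offset, but they cannot bring that gap back. An insoluble compound would call for a separate reaction, diluted 100-fold into the reporter to reach 0.005% DMSO. Her compounds need no such step, so she should use aqueous stocks and keep reading continuously in one well.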